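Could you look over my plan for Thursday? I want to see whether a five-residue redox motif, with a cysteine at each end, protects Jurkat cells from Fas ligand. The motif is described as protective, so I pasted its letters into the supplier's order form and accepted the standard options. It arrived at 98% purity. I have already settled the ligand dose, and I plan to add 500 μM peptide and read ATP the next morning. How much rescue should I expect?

The same residues can protect cells when capped and severely damage them when the ends are free. Standard orders come uncapped, so expect viability well below untreated cells and little or no rescue.

Compare your certificate with the published methods. H- and -OH mean free ends, in which case you should reorder the peptide N-acetylated and C-amidated. Evidence for the toxicity is thin, so titrate the peptide alone from 10 to 600 μM under your assay conditions. Test protection only where blank-subtracted ATP stays at roughly 90% of untreated or higher.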